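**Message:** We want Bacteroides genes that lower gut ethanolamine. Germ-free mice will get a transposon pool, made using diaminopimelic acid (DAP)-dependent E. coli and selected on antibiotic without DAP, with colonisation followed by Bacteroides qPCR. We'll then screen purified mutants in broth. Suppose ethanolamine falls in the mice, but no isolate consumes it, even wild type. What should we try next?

**Reply:** You would be comparing a bulk harvest with purified descendants. When an activity disappears on purification, it may belong to something that was left behind.

Here that could be your conjugation donor, since E. coli can consume ethanolamine. You might be hunting for Bacteroides genes to explain another species' appetite.

Before trying more media, look for the donor. It usually resists the antibiotic, can survive plates lacking DAP, possibly by cross-feeding, and can reach the mice without registering in your qPCR. Spread the inoculum on plates with and without DAP and incubate in air. Whatever grows, test your stool extracts by E. coli qPCR, with germ-free, blank and donor-spiked controls. Confirm positives with donor markers and culture, because dead cells leave DNA. Then give fresh mice pure wild-type Bacteroides, and resume the gene hunt if ethanolamine still falls.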